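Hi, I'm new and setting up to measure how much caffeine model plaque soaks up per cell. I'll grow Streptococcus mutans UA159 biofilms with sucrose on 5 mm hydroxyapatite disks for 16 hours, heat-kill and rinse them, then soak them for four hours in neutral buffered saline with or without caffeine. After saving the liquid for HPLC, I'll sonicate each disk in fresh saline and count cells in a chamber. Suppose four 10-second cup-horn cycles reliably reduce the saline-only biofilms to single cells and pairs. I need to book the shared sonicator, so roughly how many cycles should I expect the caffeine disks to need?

The number of cycles depends on what holds the biofilm together. In sucrose-grown S. mutans, that is chiefly water-insoluble glucan, with contributions from protein and extracellular DNA. Both sets of disks build this matrix under identical conditions before caffeine is added, so any difference must arise during the four-hour soak.

Access is not limiting. For a film about 100 µm thick and an effective diffusion coefficient near 200 µm² per second, penetration takes roughly a minute. Caffeine therefore contacts the whole matrix for essentially the entire soak. However, the cells are dead and the sucrose has been rinsed away. Effects on growth, gene expression or acid production cannot operate, and any surviving glucosyltransferase has almost no substrate.

Direct chemistry remains. Caffeine is uncharged at neutral pH, so it adds nothing to the roughly 150 mM salt already screening the matrix charges. It neither cleaves nor crosslinks glucan, and it binds calcium too weakly to strip ionic bridges or dissolve hydroxyapatite. It can associate with aromatic groups in proteins and DNA, especially at tens of millimolar, but those weak contacts should matter little to an entangled, insoluble polysaccharide network.

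The transfer reduces any such effect further. A 5 mm face carrying a 100 µm film holds about 2 µL, so even 1 mL of fresh saline dilutes the free caffeine by a factor of hundreds, and reversibly bound caffeine begins to leave as well. Heat treatment could alter cohesion or cell fragility, but it is already included in the saline-only figure.

Expect about four 10-second cycles per caffeine disk, the same as for the saline-only disks, and book equal sonicator time for both groups. Confidence in this estimate is high.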